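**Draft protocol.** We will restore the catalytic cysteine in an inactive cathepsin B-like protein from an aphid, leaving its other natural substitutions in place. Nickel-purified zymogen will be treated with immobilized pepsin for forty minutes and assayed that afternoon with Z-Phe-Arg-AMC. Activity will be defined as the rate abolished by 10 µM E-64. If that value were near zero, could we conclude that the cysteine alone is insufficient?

**Comments.** This definition counts catalysis only if the catalyst is also durable and easily inhibited. When a signal rests on several properties, its absence doesn't reveal which one is missing. Similarly, a DNA-binding protein fused to a nuclease may leave no cuts at its sites when the linker is short, probably through lack of reach, and be mistaken for a nonbinder.

Here, stability and inhibitor binding are the additional demands, and failing either would make a sufficient repair seem insufficient. A restored cathepsin B paralog can cleave substrates yet digest itself quickly, resist E-64 and give no probe labeling. The resistance has no established explanation, and the aphid protein may not share it, so check as follows.

1. Prepare mutant and inactive parent identically, with a pepsin-only mock.
2. Run an activation time course at pH 4 and room temperature, including several points within five minutes.
3. Stop with 10 µM pepstatin A, remove the beads, and immediately read initial slopes with about 70 nM enzyme, 25 µM substrate and 2 mM DTT.
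4. Verify on a gel that the parent was processed and survived.
5. Conclude rescue if only the mutant reproducibly cleaves, with a rate that rises with processing and concentration, however little E-64 removes.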